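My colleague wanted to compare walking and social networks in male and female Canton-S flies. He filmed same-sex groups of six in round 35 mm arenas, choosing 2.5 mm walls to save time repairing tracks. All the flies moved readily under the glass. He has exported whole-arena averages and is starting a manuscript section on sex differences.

I would record again at 3 mm before writing. Flies can move readily under a ceiling that distorts their paths, and female locomotion is more sensitive. Nothing here establishes that 2.5 mm is harmless. Even 3 mm has limited support, so compare both heights within each sex.

The lower walls bought little, because averages of single-sex groups mostly survive identity swaps. Use one average per video, and verify a few against repaired tracks. Also separate the wall zone from the centre, where changes can go unnoticed in whole-arena figures.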